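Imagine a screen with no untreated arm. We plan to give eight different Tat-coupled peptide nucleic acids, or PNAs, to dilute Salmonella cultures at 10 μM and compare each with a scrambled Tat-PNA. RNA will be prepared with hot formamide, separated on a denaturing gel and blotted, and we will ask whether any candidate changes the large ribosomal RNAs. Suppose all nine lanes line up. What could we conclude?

Every culture in this design receives an intact conjugate, including the reference. That matters because hot formamide extraction of Salmonella treated this way shifts the 23S and 16S bands, with scrambled and targeting conjugates alike. Nine lanes could agree and all be displaced.

Would adding a water control rescue us? It would reveal a difference, but we might then blame drug action. Cells given water or free Tat yield normal bands with formamide, which is also why a trial extraction on those cells misses the trouble. Column cleanup does not remove the shift. One possible explanation is that conjugate stays on the rRNA and changes its mobility.

Extract the treated cells with lysozyme and RLT buffer, however, and the bands run normally. So we stabilize each culture with RNAprotect, pellet it, and give it 5 minutes at room temperature with 0.5 mg/ml lysozyme in TE, pH 8.0. We add 3.5 volumes of RLT, bring ethanol to 60%, and purify on miRNeasy columns. Prepare the whole screen that way, add water and free Tat arms, and inspect each conjugate's rRNA before blotting.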